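A measurement that cannot separate a structure from its neighbour assigns both to the structure. I met this while reading about fluorescent tension probes. A cell's bottom membrane reads high around its outline, probably because the optical slice there includes some upper membrane. Comparing edge with centre can then invent a gradient, so microscopists exclude the rim.

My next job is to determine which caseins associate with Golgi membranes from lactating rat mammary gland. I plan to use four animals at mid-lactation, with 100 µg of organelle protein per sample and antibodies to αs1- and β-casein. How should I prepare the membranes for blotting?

My membranes have a close neighbour too, the aggregated casein in the lumen. Any that remains will inflate the bound share. I cannot crop it out as I would a rim, so I must extract it. Carbonate at pH 11.2 leaves some behind even with saponin, DTT and 1 M KCl, and that residue can float with membranes, making β-casein look attached.

I'll use 0.1% saponin in a buffer that dissociates micelles: 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT and 0.3% Tween 20. After 30 minutes at 4°C, I'll pellet, wash and float the membranes. They should lose β-casein and the soluble marker protein disulfide isomerase, but keep some αs1-casein.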